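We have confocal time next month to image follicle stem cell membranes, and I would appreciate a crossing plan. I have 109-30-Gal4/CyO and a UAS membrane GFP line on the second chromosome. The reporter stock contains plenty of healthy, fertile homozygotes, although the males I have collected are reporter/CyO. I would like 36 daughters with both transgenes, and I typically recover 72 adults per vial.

Most people would start by assuming that one third of the adults will have straight wings, and here that is correct.

The assumption becomes unsafe when the partner chromosome carries a lethal allele of the gene that houses the driver. For 109-30-Gal4, that gene is *sickie* (*sick*). The driver fails to complement sick^NP0608, so hardly any adults with that combination are expected. Your reporter chromosome supports healthy homozygotes, which shows that it carries no such lethal allele.

Mate driver virgins to the males you have collected. Of 72 offspring, about 24 should lack CyO, and about 12 of those should be female. Three vials will therefore meet your target on average, and a fourth gives you a margin. At 25°C, adults begin emerging after about ten days, so start two and a half weeks before your session. Select straight-winged daughters and feed them yeast for a couple of days before dissection. If you later compare treatments, keep the driver in every group so that all share the same *sick* insertion.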